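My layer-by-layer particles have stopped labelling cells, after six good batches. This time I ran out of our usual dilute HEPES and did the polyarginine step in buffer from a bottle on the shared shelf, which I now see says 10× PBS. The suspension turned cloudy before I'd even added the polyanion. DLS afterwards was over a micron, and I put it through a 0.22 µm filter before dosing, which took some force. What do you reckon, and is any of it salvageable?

The 10× PBS is almost certainly the cause. Its roughly 1.4 M salt screens the repulsion that keeps the particles apart, and phosphate bridges polyarginine, which explains the clouding before the polyanion went in. The filter then caught the micron-sized aggregates, so your cells probably received hardly any particles. To confirm, compare the filtrate's fluorescence with unfiltered material or a good batch at the same dilution.

I would remake it. If the cores are precious and you have unfiltered suspension left, you could dialyse it into dilute HEPES and bath sonicate briefly, but aggregates that have been overcoated rarely separate. Even if the size recovers, the layers will be uncertain, so keep it for pilot work. Any cores that never met the PBS are fine. Record the cell experiment as a failed dose.

For the next batch, make fresh HEPES at your usual concentration and pH, and replace any polymer solution made up in that PBS. Avoid 1× PBS for layering too. Add the particles to excess polyarginine with rapid mixing, wash, and check size and zeta potential after each layer. You want a size close to your earlier batches and a clear charge reversal, typically to about 30 mV or more in magnitude. Stop if it clouds, and if a filter ever resists, measure recovery before dosing.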